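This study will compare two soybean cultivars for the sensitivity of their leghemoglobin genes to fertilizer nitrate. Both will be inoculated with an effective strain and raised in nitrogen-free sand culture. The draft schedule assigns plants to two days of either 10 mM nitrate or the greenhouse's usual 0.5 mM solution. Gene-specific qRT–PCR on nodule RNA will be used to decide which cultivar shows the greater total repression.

Each cultivar will also have a group kept at 0 mM nitrate, which will be its baseline. The usual solution will be analyzed as a treatment. In Lotus japonicus raised without nitrate, two days at 0.5 mM can substantially reduce leghemoglobin transcripts. Soybean may respond differently, but the risk bears directly on the ranking: a cultivar already strongly repressed by the usual solution could show little further decline and be mistaken for the less sensitive one. No correction factor will be borrowed from Lotus.

Nitrate will be supplied as KNO₃, with a 10 mM KCl group to check for salt effects. All nodules will be harvested at the same age. Each transcript will be normalized to the geometric mean of two reference genes confirmed as stable in these samples.

For each gene and cultivar, we will subtract mean log₂ expression at 0 mM from that at each dose and give confidence intervals. Cultivars will be compared on the change from 0 to 10 mM, with the response to 0.5 mM reported alongside it.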